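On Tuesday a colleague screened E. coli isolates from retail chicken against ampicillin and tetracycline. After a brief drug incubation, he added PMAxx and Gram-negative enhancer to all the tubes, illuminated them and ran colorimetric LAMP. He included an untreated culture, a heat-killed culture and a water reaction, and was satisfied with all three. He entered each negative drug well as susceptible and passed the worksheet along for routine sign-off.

Review: The ampicillin negatives should be changed to "indeterminate." Following that drug, the enhancer can push a resistant isolate's signal as low as that of killed cells. Mild wall stress may help dye enter living bacteria, although that explanation is untested. His untreated culture had no such stress, so all three controls could pass while the calls were wrong.

Removing the enhancer everywhere would trade one error for another, since tetracycline-susceptible cells can then appear resistant. Each antibiotic needs its own staining condition, chosen with known strains that have been through that antibiotic.

He should set up resistant and susceptible references with and without each drug, and test them unstained, with PMAxx alone, and with PMAxx plus 1× enhancer. The heat-killed and water controls stay. Suitable starting conditions are around 10^7 CFU/mL held at 37°C for 30 minutes, with ampicillin at a final 16 µg/mL or tetracycline at 8 µg/mL. He should allow 10 minutes in darkness with 25 µM dye, then 10 minutes under the lamp on ice.

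Absorbances should be expressed as (sample − blank)/(no-template control − blank), with the positive threshold at the no-template mean plus two standard deviations in those same units. The right condition leaves the exposed resistant reference close to untreated cells and makes the exposed susceptible reference negative. That will probably mean omitting enhancer for ampicillin and retaining it for tetracycline. On qPCR, ΔCt (Ct with dye − Ct without dye) should agree, staying near the live value for exposed resistant cells and rising for susceptible ones.

He can then repeat the chicken isolates and confirm the questioned calls by broth microdilution. Both exposed references belong in every run, and failure of either requires the same indeterminate entry, repeat and confirmation. This guidance has been checked on few strains, so even corrected calls remain presumptive pending local validation.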